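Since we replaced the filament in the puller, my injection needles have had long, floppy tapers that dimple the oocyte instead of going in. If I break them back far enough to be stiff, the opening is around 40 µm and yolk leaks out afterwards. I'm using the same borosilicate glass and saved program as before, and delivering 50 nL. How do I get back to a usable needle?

The new filament is most likely heating the glass more at the same setting, which draws a longer, thinner taper. Saved programs rarely carry over between filaments, so you need to recalibrate the heat.

1. Check the installation with the filament cold. It should match the old one in shape and width, with the glass centred and the clamps snug. A wider filament gives longer tapers, and an off-centre one tends to give bent tips.
2. Run a ramp test with your usual glass, if your puller has one. Set the heat at the same offset from the ramp value as before, or start at the new ramp value if you don't know the old one. Without a ramp test, start by lowering the heat about 10%.
3. If the taper is still long, reduce the heat in steps of about 5 to 10 units on a Sutter, then try lowering the velocity. Change one thing at a time and aim for a taper of roughly 5 to 8 mm, comparing with an old needle if you have one.
4. If heat makes little difference, check any cooling jet, which may have been knocked. It should point at the filament from about 2 to 3 mm below. More cooling shortens the taper.
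5. Break the tip to about 15 to 20 µm outer diameter, checking against a graticule. An angled break enters more easily. Your 40 µm tips explain the leakage, while 50 nL is a normal volume.
6. Test on ten oocytes, leaving the needle in for a few seconds after delivery. They should dimple briefly, yield and then seal with little or no yolk loss. With a pressure injector, recalibrate each needle in oil, where 50 nL makes a drop about 0.46 mm across.

If the needles are still floppy, use a two-stage pull, which gives a shorter, stiffer taper. Once it works, record the ramp value and keep a reference needle for the next filament change.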